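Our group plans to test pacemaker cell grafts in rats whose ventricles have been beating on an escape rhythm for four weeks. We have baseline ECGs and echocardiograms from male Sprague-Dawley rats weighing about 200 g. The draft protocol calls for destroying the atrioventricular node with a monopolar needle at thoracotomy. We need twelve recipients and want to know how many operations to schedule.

Work backward from what produces a recipient. A rat must survive surgery and then remain blocked, so the yield is y = s × b, where s is the fraction surviving four weeks and b is the fraction of those survivors still in block. You need about 12/y operations. Immediate block appears nowhere in this formula.

Consider s first. Current makes an embedded needle adhere to muscle, and pulling it free tears the heart. If about half the rats bleed to death, y cannot exceed about one half, and recovery of conduction lowers it much further. A thicker needle may improve the first ECG, but it leaves the bleeding unsolved.

Heat can reach the node from the surface, so you can eliminate the puncture and still obtain durable block. The remaining threat to s is the adjacent aorta, which a 2 mm tip usually touches, with fatal results. The electrode must therefore be both blunt and narrow, which leads to this procedure.

1. Round and polish a wire 0.8 mm wide and about 3 cm long, and fix it to the pencil with insulating tape.
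2. With the rat anesthetized, ventilated and given analgesia, enter between the right third and fourth ribs. Move the auricle aside with a pointed cotton swab.
3. Lay the tip on the muscle between the fat pad and aortic root, without piercing it or contacting the aorta.
4. Apply 25 W for 3 seconds in coagulation mode.
5. Look for P waves independent of a slow, regular escape rhythm. Repeat once if block is absent after a minute, and monitor closely for two hours.
6. Record five-minute ECGs at weeks one, two and four.

Success varies among laboratories, so measure y in a small pilot before scheduling. Keep ungrafted controls as well, because short recordings can miss intermittent conduction and stability past four weeks is unestablished.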